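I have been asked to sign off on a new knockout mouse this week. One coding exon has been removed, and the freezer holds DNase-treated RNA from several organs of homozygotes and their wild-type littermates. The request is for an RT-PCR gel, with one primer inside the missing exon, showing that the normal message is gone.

Before promising empty lanes, I need to search the genome with the spliced mRNA for intronless matches. A transcribed retrocopy can keep both primer sites and give a wild-type-sized band in a true null. Its template is RNA, so my no-RT controls would still look clean. If I find a copy, I will align it with the parent, pick an enzyme that cuts only the parental amplicon, and digest products from both genotypes beside pure parental product. I will judge the knockout by loss of the fragments and sequence several clones of whatever remains.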